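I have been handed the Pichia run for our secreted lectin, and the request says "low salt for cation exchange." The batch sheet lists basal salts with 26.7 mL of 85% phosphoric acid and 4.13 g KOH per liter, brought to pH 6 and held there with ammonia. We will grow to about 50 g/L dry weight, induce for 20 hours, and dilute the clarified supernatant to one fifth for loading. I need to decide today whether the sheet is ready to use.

Starting ammonium in basal salts comes from the ammonia that neutralizes the phosphoric acid. If I were growing cells in one-fifth salts, I would have only about 70 mM and would add 5 g/L ammonium chloride before inoculation, because proteolysis can otherwise erase the product between samples. But this sheet uses the full acid charge, which gives roughly 350 mM. The fivefold dilution happens after the cells are gone, so it cannot affect their nitrogen reserve. I will prepare the medium as written and use ordinary ammonia control.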